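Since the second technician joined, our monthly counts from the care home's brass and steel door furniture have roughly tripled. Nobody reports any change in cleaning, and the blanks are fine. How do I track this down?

The likeliest explanation is that the new technician samples differently, and may simply recover more. Pressure, swab wetness, number of strokes and the area covered on an awkward handle can easily give a threefold difference, and none of that shows in blanks.

Start by splitting the existing results by technician, metal and sampling time. If only the newcomer's counts are high, suspect their technique or timing. If both people's have risen, look for a shared change. A rise mainly on brass suggests a difference in neutraliser or processing delay, because copper picked up by the swab keeps killing in the tube, though newly lacquered or replaced fittings could also do it. In that case, also ask whether anyone has switched to contact plates. They can give far higher counts than swabs on copper surfaces while changing little on steel, probably because injured cells revive on the gel but die during swabbing.

Next, watch each person do a round and work through the same raw colony counts. Check time since cleaning, since sampling after the breakfast traffic rather than just after the cleaner could explain everything. Also compare swab type, elution volume, vortexing, incubation and the dilution and area calculations. A very consistent factor of three would make me check the arithmetic first.

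The deciding test is a joint visit. Have both sample 10 to 20 fittings, covering both metals, each taking one half, with sides randomised so nobody swabs an area already wiped. Have one person process the coded samples and compare the paired log counts. If the gap appears, it comes from swabbing. If not, split some eluates and have both plate and count them independently to test the bench work.

If they agree throughout and timing matches, the rise may be real. Check cleaning products and logs directly, along with occupancy, season and any change in your consumable lots, and tell the home's infection control lead if it persists.

Whatever you find, agree one written method with a fixed area, stroke count, neutraliser and sampling time, and record the operator with every result. Mark the change on your trend chart and set a new baseline if needed. Present it as a method comparison, since the newcomer's numbers may be the more accurate ones.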